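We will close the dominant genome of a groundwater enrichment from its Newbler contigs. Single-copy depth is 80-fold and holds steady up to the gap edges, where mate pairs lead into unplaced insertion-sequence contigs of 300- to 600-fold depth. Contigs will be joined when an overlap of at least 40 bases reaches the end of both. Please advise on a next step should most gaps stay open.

Missing coverage is the obvious worry, but steady depth and mates landing in existing contigs indicate that the sequence is already in hand.

Look instead at the condition that every join must meet before anyone inspects it. When some real cases lack the required property, they are lost together and without trace. A peptide search capped at two uncut sites does this to rapid digests, never considering their many longer fragments.

Your excluded class is the deep contigs. Each is a collapsed repeat, whose tip can carry the neighbouring sequence of a single copy. At other copies, a true overlap stops short of the end, and you would wrongly conclude that no bridge exists. Amend the protocol as follows.

1. Run BLASTN with the 1,000 bases bordering each gap against all contigs.
2. Keep properly oriented hits entering the gap above 95% identity in the aligned stretch, even with a mismatching repeat tip.
3. Continue from each new contig until the sides meet, allowing repeats to be reused.
4. Remove the mismatching tips, preserve the unique flanks, and merge without duplicating overlaps.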